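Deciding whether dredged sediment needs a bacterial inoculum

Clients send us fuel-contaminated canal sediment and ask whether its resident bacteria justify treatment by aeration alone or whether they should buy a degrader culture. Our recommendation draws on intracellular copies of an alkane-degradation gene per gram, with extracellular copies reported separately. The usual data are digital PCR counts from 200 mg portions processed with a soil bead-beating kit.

Sediment present during lysis can cost more DNA than its attached cells supply, making an inoculum seem necessary.

1. Spike replicates with known numbers of gram-positive and gram-negative cells, because free DNA cannot test lysis.
2. Wash, settle solids at 500×g, and pellet suspended cells at 10,000×g to separate them.
3. Bead-beat pellet, solids and both together, comparing copies recovered over copies added to expose losses.
4. If combining lowers recovery, re-extract with solids kept apart before advising.
5. Recheck every matrix, since labs report mixed results and solids can help in soil, compost or sludge.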